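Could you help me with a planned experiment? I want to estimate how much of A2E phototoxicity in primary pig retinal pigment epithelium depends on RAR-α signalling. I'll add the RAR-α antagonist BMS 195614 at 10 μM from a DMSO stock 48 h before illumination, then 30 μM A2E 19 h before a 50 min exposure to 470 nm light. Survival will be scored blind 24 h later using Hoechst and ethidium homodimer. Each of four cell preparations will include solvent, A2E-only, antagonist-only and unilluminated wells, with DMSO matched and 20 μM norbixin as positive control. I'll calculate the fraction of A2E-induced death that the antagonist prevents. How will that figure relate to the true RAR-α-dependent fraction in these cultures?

Let's start with the readout. Ethidium marks leaky cells and Hoechst marks those still attached, so anything that preserves membranes counts as rescue. Dead cells that detach could flatter survival, but we can check that from live nuclei per field.

Could the antagonist simply shade the cells? At 10 μM over roughly 3 mm, even a generous extinction coefficient of 10,000 per molar per centimetre removes only about 7% of the light, so we can set that aside.

Now suppose RAR-α contributes nothing. Could we still see protection? BMS 195614 binds it at low nanomolar concentrations, and we are dosing thousands of times higher for two days. Even allowing for protein binding, we cannot assume selectivity. Other RARs and RXR or PPAR signalling, which influence lipid handling and stress survival, become plausible targets. That rescue would look identical, and neither the antagonist-only wells nor norbixin would expose it.

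So our figure measures protection by the compound and will probably overestimate the RAR-α-dependent fraction, which could even be zero. We should titrate from about 10 nM, comparing protection with RAR, RXR and PPAR reporter inhibition, then knock down RAR-α. Protection that persists without the receptor is off-target.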